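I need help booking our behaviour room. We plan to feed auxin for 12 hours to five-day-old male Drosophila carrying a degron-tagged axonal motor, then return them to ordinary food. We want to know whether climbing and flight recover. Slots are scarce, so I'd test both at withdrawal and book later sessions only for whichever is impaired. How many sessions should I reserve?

Reserve later sessions for both. Your schedule lets an early reading of a distant output decide whether it is ever examined again. Outputs can hold up for hours without a protein, and protein can remain scarce after the drug is gone. In C. elegans depleted of kinesin-1, swimming can collapse after washout while crawling returns.

In flies this is only a suspicion, and I can't say which behaviour would lag. If one does, you would record it as spared and miss its defect.

First book an onset series under continuous auxin, from about 1 to 24 hours and longer if needed, with ages matched at testing. Any behaviour whose delay exceeds 12 hours could still fail during recovery. Then reserve three sessions, at withdrawal and 24 and 48 hours later, each covering both behaviours, age-matched controls and samples for protein measurement.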